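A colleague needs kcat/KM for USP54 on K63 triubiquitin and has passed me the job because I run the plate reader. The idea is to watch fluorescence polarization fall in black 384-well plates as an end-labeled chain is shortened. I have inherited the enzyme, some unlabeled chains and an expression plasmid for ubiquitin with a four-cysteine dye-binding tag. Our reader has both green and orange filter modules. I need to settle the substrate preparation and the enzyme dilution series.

The choice that matters most comes before the plate layout. That plasmid is meant for FlAsH labeling, and USP54 works less well with FlAsH present. I could get smooth curves and still report too small an efficiency. Shifting the dilution series upward would just bury the error. Neither its magnitude nor its mechanism is settled, so I cannot count on calculating or washing it away. I will use TAMRA and the orange module.

1. I will express a proximal-only acceptor in which a short, single-cysteine tail takes the place of ubiquitin's terminal glycine.
2. For assembly, K63 diubiquitin at 180 µM goes in with ten times as much acceptor, plus E1, UBE2N/UBE2V1 and Mg-ATP. The mixture stays at 37 °C until no dimer remains, and cation exchange recovers the product.
3. The chains then get an hour at room temperature with 1.1 equivalents of TAMRA–maleimide in PBS containing 1 mM TCEP. Adding 5 mM DTT stops the reaction, and dialysis followed by size exclusion clears leftover dye.
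4. Polarization cannot report on unlabeled substrate, so validation needs a Coomassie gel. I will establish the enzyme level on 3 µM unlabeled chains, beginning at 300 nM USP54 in PBS with 5 mM DTT at room temperature. Then I will run both substrates in parallel over 1 to 60 minutes. Any slowdown calls for two more controls, namely undyed tagged chains and unlabeled chains spiked with dye.
5. Scanning that gel before staining tells me what the polarization drop represents. Fluorescent monomer appearing first signals a proximal cut, whereas fluorescent dimer signals a distal one.
6. Only then will I fill wells with 50 nM TAMRA chains and roughly 0.06–4 µM enzyme. Each trace gets an exponential fit for k_obs. Plotting k_obs against enzyme concentration and taking the slope of the linear portion gives my estimate of kcat/KM.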